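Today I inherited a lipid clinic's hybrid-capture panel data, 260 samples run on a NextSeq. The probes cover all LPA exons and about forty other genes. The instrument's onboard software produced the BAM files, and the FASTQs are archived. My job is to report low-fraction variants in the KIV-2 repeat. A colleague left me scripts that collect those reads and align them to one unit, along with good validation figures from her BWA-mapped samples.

Her figures describe the whole pipeline, including its first mapping. The onboard software has already divided reads between KIV-2 and its nearly identical neighbors, perhaps differently from BWA. Aligning to one unit will not bring back missing reads, and intruders will look like variants. Deep coverage cannot fix that bias.

So I will fetch the FASTQs and map everything to the whole genome with her exact aligner version, options and reference before extracting. Only matching calls from a subset processed both ways would justify skipping this. The panel also needs its own amplicon check.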